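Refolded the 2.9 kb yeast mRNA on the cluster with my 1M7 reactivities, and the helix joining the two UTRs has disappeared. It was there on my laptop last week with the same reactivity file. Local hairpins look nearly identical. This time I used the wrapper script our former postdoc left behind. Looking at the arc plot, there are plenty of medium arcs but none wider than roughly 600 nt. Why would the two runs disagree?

The wrapper almost certainly sets a maximum pairing distance of 600 nt. That is a common choice for SHAPE-directed folding of long RNAs, and it forbids your UTR helix while leaving local hairpins largely unchanged.

Search the script and any configuration files for 600, then check the option for whichever program it calls:

- RNAstructure Fold and partition use `-md` or `--maxdistance`. Remove the option to allow pairs at any distance.
- ViennaRNA RNAfold uses `--maxBPspan`, which you can also remove. RNALfold and RNAplfold are local by design, so switch to RNAfold if it calls those.
- SuperFold uses `--maxPairingDist`, with a default of 600, so the number may not appear in the wrapper. It also folds in windows, so use a direct, full-length fold to look for pairing between the ends.

The quickest confirmation is to rerun on your laptop with a 600 nt limit and see whether you reproduce the cluster structure. Then run your original laptop command directly on the cluster, which should restore the helix. A 2.9 kb RNA is easily small enough to fold in one piece. If differences remain, compare software versions, temperature and the SHAPE slope and intercept, usually 1.8 and -0.6 kcal/mol for 1M7.

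The helix's disappearance is no evidence against it, since the capped run could not consider it. However, its presence in one minimum free energy structure is also weak support, because long-range pairs are predicted less reliably. Calculate the unrestricted partition function with your reactivities, and check that the helix has high pairing probability and that both strands are unreactive. If your conclusions depend on it, disrupt one strand, look for a reactivity change in its partner, and test whether compensatory mutations restore protection.

Make the distance limit an explicit, logged argument in the wrapper, and revisit any other long RNAs the lab has folded with it.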